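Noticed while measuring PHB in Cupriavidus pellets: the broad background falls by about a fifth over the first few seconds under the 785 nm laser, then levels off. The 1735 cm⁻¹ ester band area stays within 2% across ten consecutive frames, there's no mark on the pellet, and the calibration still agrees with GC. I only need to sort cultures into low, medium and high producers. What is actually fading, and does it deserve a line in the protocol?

You're almost certainly seeing photobleaching of the pellet's own fluorescence, and it's harmless here. Cells and leftover medium contain traces of fluorescent compounds, and the laser destroys the most fragile within seconds. The plateau is what remains from more stable emitters, plus any background from the substrate and optics. Pigments such as porphyrins, or browning products from autoclaved medium, are plausible contributors, but a broad background can't identify the molecules, and you don't need to know them.

The PHB itself isn't fading. Its ester band holds within 2%, the pellet is unmarked and the calibration agrees with GC, so there's no sign of damage or bias. Variation that small could only affect a culture sitting right on a class boundary.

It does deserve a line, mainly so that the next person doesn't stop to troubleshoot it. I'd write: "The broad background normally falls by about 20% during the first few seconds of illumination, consistent with photobleaching. The baseline-corrected 1735 cm⁻¹ band area is unaffected, and no pre-bleaching is needed."

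Keep the power, exposure, washing and baseline method that you used for the GC calibration. For a borderline culture, average a few different spots, since variation across the pellet is likely to matter more than the fading. You'd only need to lower the power if the ester band began falling from frame to frame or the laser left a mark.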